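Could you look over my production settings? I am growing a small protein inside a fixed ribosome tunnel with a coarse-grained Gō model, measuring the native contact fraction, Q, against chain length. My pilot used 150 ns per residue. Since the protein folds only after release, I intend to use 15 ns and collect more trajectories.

Your faster runs could show contacts that slower growth would never produce. Even a protein that folds after release must diffuse outward to make room, and residues added too quickly apparently crowd together, raising Q.

Before switching, run 30 to 50 independent trajectories at each interval and compare mean Q, with uncertainties, length by length. Accept 15 ns only if the profiles agree. Otherwise, check 150 against 1,500 ns and keep the shortest interval that matches its tenfold slower partner. Evidence for the effect is limited, so let your own comparison decide.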